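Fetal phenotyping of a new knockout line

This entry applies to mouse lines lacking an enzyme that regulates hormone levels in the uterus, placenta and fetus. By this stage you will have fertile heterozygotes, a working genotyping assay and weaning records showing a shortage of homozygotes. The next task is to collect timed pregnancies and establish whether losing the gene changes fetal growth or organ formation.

1. Alongside the heterozygous intercrosses, mate wild types to wild types for every collection age. An intercross wild type has a mutant mother and mutant neighbors, so it may itself be delayed or malformed. Comparing littermates cancels whatever they share and can hide the whole phenotype.

2. Take all breeders from one colony, matched for age and parity, to limit background differences.

3. Weigh and score four groups blind: nulls (N), heterozygotes, wild-type littermates (L) and offspring of wild-type parents (W). Never pool L with W, because you need their difference.

4. Calculate N − L for the fetal genotype effect and L − W for the shared effect. Add them for the total departure from normal.

5. Model cross, genotype, sex and litter size, with litter as a random effect, because dams are the replicates between crosses. Fit each age separately, since effects can reverse.

6. Rely on littermates alone only where L and W agree within a narrow confidence interval. Otherwise, check mating times and litter sizes, and report both baselines. Evidence across genes is thin, so test each line.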